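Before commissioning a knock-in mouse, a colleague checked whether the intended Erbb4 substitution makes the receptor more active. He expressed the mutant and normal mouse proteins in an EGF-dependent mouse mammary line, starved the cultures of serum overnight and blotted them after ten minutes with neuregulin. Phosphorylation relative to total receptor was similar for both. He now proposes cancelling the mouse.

Cancelling would be premature, because short stimulation can miss activation that becomes visible after sustained deprivation. He should blot under the conditions that test growth, withdrawing EGF for days while keeping serum, with and without 50 ng/mL neuregulin-1β throughout. Eight days is the starting point from human MCF10A cells, but is unvalidated here. He should sample a time course, pick a day when a known activator such as human S303F exceeds its wild type, and compare mutant and normal phospho/total ratios then. Meanwhile, the substitution remains unclassified.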